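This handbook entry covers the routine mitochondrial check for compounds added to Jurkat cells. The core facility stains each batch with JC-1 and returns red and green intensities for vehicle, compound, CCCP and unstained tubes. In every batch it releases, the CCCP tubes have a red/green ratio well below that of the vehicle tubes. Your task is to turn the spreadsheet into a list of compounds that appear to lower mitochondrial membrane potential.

1. Note the CCCP response. JC-1 cannot give a direction when this uncoupler fails to lower the ratio, as can happen in Prototheca wickerhamii. These Jurkat batches show the expected fall, so use the standard interpretation.
2. Subtract background from both channels and divide red by green, so that autofluorescence does not distort the comparison.
3. Divide each compound's ratio by that of its batch's vehicle, because staining varies between days.
4. List compounds with values reproducibly below 1 as apparent depolarizers, since loss of potential lowers the ratio in these cells.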